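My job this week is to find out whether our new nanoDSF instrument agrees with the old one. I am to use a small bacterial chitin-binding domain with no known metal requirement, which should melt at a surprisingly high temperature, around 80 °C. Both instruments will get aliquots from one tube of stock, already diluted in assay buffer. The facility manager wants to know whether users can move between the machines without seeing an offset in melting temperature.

A Tm reading comes from two things together: how the sample unfolds in its particular solution, and how the instrument heats it and records its fluorescence. I need to be clear about which of these I am testing.

A small domain with such a high Tm does make me think of stray metal. Values like that can fall after Chelex treatment, and if I were reporting this domain's own stability or a ligand shift, I would melt treated and untreated material side by side.

Here, though, every capillary is filled from the same tube. Whatever raises the Tm in one machine raises it equally in the other, so it cannot account for a disagreement between them. Chelation would add handling without helping to answer the manager's question.

I'll load at least three capillaries per instrument on the same morning, with the same ramp rate and analysis settings. Then I'll subtract the old instrument's mean from the new one's and judge the difference against replicate scatter and the facility's tolerance. I'll use the stock as it is.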